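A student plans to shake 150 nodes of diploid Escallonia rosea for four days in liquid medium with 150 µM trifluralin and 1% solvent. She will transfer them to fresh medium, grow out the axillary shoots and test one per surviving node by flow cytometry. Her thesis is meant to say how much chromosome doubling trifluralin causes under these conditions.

**Why could her polyploid percentage give the wrong answer?**

A few tetraploids and mixoploids are known to appear in one E. rosea accession after shaking with solvent and no drug. If her stock behaves similarly, even useless trifluralin could seem mildly effective. Whether such shoots trace to the stock, ordinary regrowth or handling stress is unsettled.

**What should she change?**

She should allot nodes from the same stock randomly to treated and solvent-only jars, several of each, all shaken for four days with 1% solvent. This covers all three possible sources. Losses can be heavy, so she needs spares to leave about 60 control survivors, each providing one shoot for cytometry. If all 60 are diploid, the background is probably under 5%, though it need not be zero.

**What should the thesis claim?**

She should calculate treated yield minus control yield, with a confidence interval, once for tetraploids and once for mixoploids. Without a clear excess, she should call the drug's role unresolved. With one, she should credit trifluralin with that excess.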